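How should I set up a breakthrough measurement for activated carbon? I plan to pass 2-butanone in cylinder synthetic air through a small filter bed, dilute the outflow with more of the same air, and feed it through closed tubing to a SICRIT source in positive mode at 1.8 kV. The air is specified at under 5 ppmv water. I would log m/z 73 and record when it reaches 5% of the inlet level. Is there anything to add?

**Best answer:** Add water to the dilution air, downstream of the bed so that the carbon stays dry. This source is normally soft, but in air that dry, small ketones give mostly fragments, even without collision energy. You would be watching a minor ion and could miss early breakthrough.

Bubble the dilution air through pure water, using 850 sccm in about 1100 sccm total flow, and allow at least 8 minutes to equilibrate. Take full scans from m/z 10 of a blank and of butanone bypassing the filter. You should see mainly MH⁺ at m/z 73, along with hydrates and, at higher concentrations, the proton-bound dimer. Calibrate from below your 5% threshold up to the inlet level.

Don't count on moisture released by the carbon, since nobody has pinned down the water level at which fragmentation starts. Keep the bubbler temperature and flows identical for standards, inlet readings and outlet readings. Once m/z 73 dominates the analyte spectrum, start the breakthrough run with the bubbler on throughout.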